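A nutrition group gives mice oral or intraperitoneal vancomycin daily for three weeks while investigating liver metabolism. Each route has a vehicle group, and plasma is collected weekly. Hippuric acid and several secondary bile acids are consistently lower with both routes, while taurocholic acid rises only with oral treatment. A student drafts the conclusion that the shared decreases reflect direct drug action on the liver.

**1. Does a response to both routes establish a liver effect?**

No. That inference requires injection to spare gut bacteria. A poorly absorbed, renally cleared drug may still reach the intestine, perhaps through bile. In rats, repeated intraperitoneal vancomycin can lower these same markers, so the shared decreases could be microbial.

**2. What do taurocholic acid and hippuric acid add?**

Rising taurine-conjugated primary bile acids favor gut exposure, but a missing rise does not exclude microbial effects. Hippuric acid is less selective. It tends to fall by either route and also depends on host glycine conjugation and kidney function, so kidney injury markers need checking.

**3. What should the student do next?**

The rat evidence is slim, and mice need their own verification. Measure fecal drug and community composition in both arms. Model log-transformed levels with treatment and day fixed and mouse random, then cluster the t-values from each drug-versus-vehicle contrast. If the routes group together, these persistent secondary bile acid decreases mean the injected arm should not serve as a host-only reference.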